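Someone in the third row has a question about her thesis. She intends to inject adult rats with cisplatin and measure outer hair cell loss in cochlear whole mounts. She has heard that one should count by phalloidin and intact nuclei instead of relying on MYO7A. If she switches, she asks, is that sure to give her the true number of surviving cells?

No, it is not guaranteed in your rats, but it is the right default. Here is what we know. In neonatal mouse cochlear explants, a day of very high-dose cisplatin leaves MYO7A barely detectable, yet nearly all the hair cells are still there. Remove the drug for a day and the staining comes back almost fully. Phalloidin and intact nuclei reveal the cells that the antibody misses, and that works whatever makes the signal fade.

Whether an adult rat dosed in vivo behaves this way is unsettled, so you should regard an unstained position as ambiguous. Remember also what a structural count measures. It tells you that a cell is present at fixation, and does not tell you that it functions or will last.

So put all three stains on your whole mounts, and count the same treated and control fields both ways. If the numbers agree, MYO7A is adequate for your regimen. If structure gives more cells after treatment, report the structural count, and confirm it in animals given a drug-free recovery period.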